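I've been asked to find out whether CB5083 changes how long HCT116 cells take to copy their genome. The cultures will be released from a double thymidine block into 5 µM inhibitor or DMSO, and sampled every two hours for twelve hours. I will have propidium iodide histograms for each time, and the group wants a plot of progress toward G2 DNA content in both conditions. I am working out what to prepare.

This drug makes me think twice about DNA histograms. In asynchronous human cultures, six hours of it reduces synthesis and strongly delays S phase while the profile looks unchanged. There I would label with EdU before dosing and follow the labeled cells against vehicle, especially before interpreting retained CDC45.

These cells, though, are coming out of a thymidine block. They start together near the G1/S boundary, so the population is already a cohort that I can follow. If replication slows, its peak will trail the control peak in plain view. Propidium iodide is enough.

1. I'll seed equal dishes for every time and condition, plus an untreated cycling dish to locate the G1 and G2 peaks.
2. At the end of the second block, I'll harvest a time-zero dish to record the starting DNA content.
3. I'll wash the others with warm medium and release them into CB5083 or matched DMSO, keeping the handling times equal.
4. Every two hours, I'll collect one dish from each arm, make a single-cell suspension and fix it in cold 70% ethanol.
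5. I'll stain similar cell numbers together with propidium iodide and RNase A, acquire on a linear scale with fixed settings, and exclude debris and doublets.
6. I'll stack the histograms by time and express progress as (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Each curve will stop when that culture begins dividing, since new G1 cells would drag its mean down.
7. I'll repeat the release on separate days and compare when each arm reaches G2 content. Any arm that hasn't arrived will be recorded as taking more than twelve hours.

A treated peak that remains in S after the control reaches G2 will directly show a delay. I'll book the cytometer and run the DNA time course as proposed.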